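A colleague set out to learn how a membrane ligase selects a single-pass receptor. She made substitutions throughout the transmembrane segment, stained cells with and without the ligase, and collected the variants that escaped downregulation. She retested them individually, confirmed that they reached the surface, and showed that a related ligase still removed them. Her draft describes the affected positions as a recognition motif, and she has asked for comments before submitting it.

The controls establish that resistance is real and specific to one ligase. They leave open whether the original residues are needed. A substitution can create an obstacle in a segment that otherwise only has to be permissive, and an obstacle can be ligase-specific too.

The deciding experiment is to remove the native sequence all at once. She should substitute valine throughout the hydrophobic segment, leaving its length, anchoring residues, juxtamembrane regions and cytoplasmic lysines alone. After verifying comparable surface levels, she should assay it beside wild type and a resistant tail truncation. Susceptibility is 1 − (log P − log B)/(log M − log B), using geometric mean staining for cells with ligase (P), without ligase (M) and without receptor (B).

Undiminished susceptibility would mean that the replaced side chains form no required motif. Resistance, with the related ligase still effective, would support a requirement and justify restoring candidate residues, though it would not prove contact.

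Evidence for this kind of misreading is narrow, and its frequency is unknown, so she needs to check her own receptor.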